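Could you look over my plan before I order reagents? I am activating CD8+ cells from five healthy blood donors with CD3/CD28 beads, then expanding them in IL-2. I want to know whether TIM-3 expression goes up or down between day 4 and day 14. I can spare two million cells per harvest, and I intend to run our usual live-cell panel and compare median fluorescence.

Measure total TIM-3 alongside your usual stain. Older effectors can store much of it internally, so your panel could show a loss while the cells are gaining protein.

At each harvest, label with CD8 antibody and fixable viability dye, then make two aliquots. Give both saturating anti-TIM-3 for 30 minutes on ice. Wash, fix for 15 minutes in 2% paraformaldehyde, wash again, and try five minutes in 0.1% Triton to permeabilize. Block with serum. Restain one aliquot with the same conjugate for 30 minutes to obtain the total, leaving the surface aliquot in buffer. Wash twice and acquire.

Check that your epitope and dyes tolerate this treatment. Include matched fluorescence-minus-one controls, and titrate the restain against TIM-3-negative cells, since permeabilized cells bind more antibody nonspecifically.

Using background-subtracted medians, report two day 14/day 4 ratios for every donor, one for surface and one for total. They may point in opposite directions. The pattern rests on few donors and this assay needs validation, so freeze whole-cell lysates on both days for a confirming immunoblot.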